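Biochemists add EDTA to split ribosomes, so that they can ask which subunit a protein travels with. But withdrawing magnesium also loosens ribosomal RNA, and even a true subunit protein, RPS10, falls away and appears unattached. A treatment aimed at one connection breaks others, and we underestimate what belonged together.

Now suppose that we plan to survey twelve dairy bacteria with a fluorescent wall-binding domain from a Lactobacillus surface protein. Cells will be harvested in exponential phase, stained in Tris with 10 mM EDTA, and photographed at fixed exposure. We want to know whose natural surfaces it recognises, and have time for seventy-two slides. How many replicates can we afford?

Before you answer six, notice that every sample is partly dismantled before we see it. The envelope is our ribosome, and a ligand in its outer coat could leave as RPS10 does. Six replicates would then agree beautifully on too narrow a range.

For this probe, that is only a suspicion. However, an S-layer homology domain can label untreated Geobacillus, and even E. coli, yet miss both in EDTA, probably because surface ligands are lost.

So grow three independent cultures per species, and stain each with and without EDTA on the same day. Include the species that you expect to be negative. Define the range from untreated cells, and report no detectable binding only when both portions are dark.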